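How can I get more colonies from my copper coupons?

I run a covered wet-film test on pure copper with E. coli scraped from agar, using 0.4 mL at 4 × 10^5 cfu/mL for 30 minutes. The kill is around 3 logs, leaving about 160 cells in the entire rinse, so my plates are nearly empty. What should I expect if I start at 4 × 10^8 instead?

Expect about 160,000 survivors: density × volume × 10^(−R), with the log reduction R still near 3. Copper-binding arithmetic predicts strong protection in dense suspensions, but on the metal R seems to change little across 10^5 to 10^9 cfu/mL.

Keep your exposure time and keep growing on agar. Both matter far more, and broth-grown cells are harder to kill.

Evidence is sparse and varies between labs, so compare low, middle and high densities side by side in 1/500 nutrient broth, using three independent cultures, before relying on it.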